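Have you ever wondered how a sighted tadpole could fail an eye test? The test asks it to swim after a revolving pattern, and one that has just eaten often doesn't swim at all, probably because it is sated. Its vision goes unrecorded for want of movement.

An efficient DNA-cutting enzyme can fail its test too. In fission yeast, cutting is often judged by cell death, but a break near an expendable chromosome end gets patched with a new end, and nearly every cell lives. The enzyme does its work and is written off.

Each assay waits for a sequel that needn't follow the event of interest, and so each reports too little. I thought of both on reading your proposal.

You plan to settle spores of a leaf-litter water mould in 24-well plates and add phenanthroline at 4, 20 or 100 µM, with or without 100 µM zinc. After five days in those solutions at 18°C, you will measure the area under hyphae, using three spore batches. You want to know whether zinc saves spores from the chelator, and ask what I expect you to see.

Your event is survival, corresponding to seeing or cutting, and your sequel is outgrowth. At a dose that stops development, I suspect that wells with and without zinc may look equally empty even if their spores differ greatly in viability. You would then wrongly report no protection. Added metal can keep chytrid zoospores alive through chelator treatment without letting them grow. Water moulds are only distant relatives, however, so neither that outcome nor the effective dose can be assumed.

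Please give the survivors a chance to declare themselves. Take your day 5 images, and carry on even if nothing has grown. Replace the liquid throughout with 1 mL per well of medium lacking chelator and added zinc, check that the spores are still there, and measure again about four days later. If my suspicion is right, at some dose the combined wells should pull ahead of chelator-only wells that you have handled in exactly the same way.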